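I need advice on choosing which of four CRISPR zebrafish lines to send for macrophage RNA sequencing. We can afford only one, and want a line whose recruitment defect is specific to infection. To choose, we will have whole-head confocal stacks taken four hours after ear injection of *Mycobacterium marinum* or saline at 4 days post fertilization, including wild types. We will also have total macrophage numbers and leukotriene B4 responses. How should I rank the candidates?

Your ranking depends on which cells you count. At this age macrophages congregate around the infected otic vesicle, so a line with an empty ear may still recruit well.

Compare infected and saline wild-type stacks first. If many recruits lie outside, try a band covering that excess, fixed before you examine the candidates. Count band and interior separately, add them, and compare each line with its own saline group. This score is unvalidated, so check that the ranking persists across band widths. If it doesn't, inject at three days and count inside four hours later.

Your specificity tests also need an addition. Normal cell numbers and leukotriene responses only argue against a shortage or a general inability to migrate. Mutants in *cxcr3.2* pass both, yet send fewer macrophages to a cut tail. Amputate tail fins of uninfected candidates and wild types at three days and count after four hours.

Sequence the line with a robust infection defect and normal results elsewhere, describing it as specific only among those stimuli.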